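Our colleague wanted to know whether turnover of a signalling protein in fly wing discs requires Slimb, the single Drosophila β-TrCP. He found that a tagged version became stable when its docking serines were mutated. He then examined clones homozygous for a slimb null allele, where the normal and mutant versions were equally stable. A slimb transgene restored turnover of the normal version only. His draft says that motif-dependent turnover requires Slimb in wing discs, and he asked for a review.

The conclusion is sound, and he can keep it as written.

Agreement between a docking mutant and a receptor perturbation is misleading when that perturbation is an overexpressed fragment lacking the F-box. Such a fragment covers the very site that the mutation destroys, so both may be excluding some other partner. That concern comes from work on HIV-1 Vpu, where laboratories still differ, and each system needs its own check.

Here the clones carry a null allele. Nothing has been added to cover the motif, which remains open to any other binding protein. Flies also have no second β-TrCP paralog to take over. The normal protein nevertheless becomes as stable as the mutant, and the transgene ties that change to loss of Slimb. His experiment already tests the endogenous receptor directly.

He should finish the figure in the usual way, showing clones beside neighbouring tissue, the rescue and the variation between discs. The words "in wing discs" should stay, since he would need to check other tissues before extending the claim.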